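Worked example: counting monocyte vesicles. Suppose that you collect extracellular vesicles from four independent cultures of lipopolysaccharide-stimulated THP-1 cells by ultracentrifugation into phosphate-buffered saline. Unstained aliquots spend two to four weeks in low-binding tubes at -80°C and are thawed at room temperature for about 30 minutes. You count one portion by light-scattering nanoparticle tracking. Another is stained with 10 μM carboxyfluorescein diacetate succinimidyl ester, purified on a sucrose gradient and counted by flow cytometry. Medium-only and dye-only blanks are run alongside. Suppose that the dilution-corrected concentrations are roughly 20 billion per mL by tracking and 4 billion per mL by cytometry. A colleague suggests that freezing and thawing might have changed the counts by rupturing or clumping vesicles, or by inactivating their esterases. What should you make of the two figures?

Let's trace what each portion meets. Both are frozen in phosphate-buffered saline, which concentrates salt and can acidify as it freezes, so some vesicles may rupture or clump. That could lower both counts relative to fresh material, but it happens before the split and is unlikely to create a fivefold gap.

Esterase loss would affect only cytometry. However, it would have to make four-fifths of otherwise detectable vesicles invisible. A few weeks at −80°C and one short thaw usually preserve much of such activity, so that is a poor main explanation.

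After the split, we find larger differences. Tracking counts anything that scatters enough light, including co-pelleted protein aggregates. Cytometry counts only particles that activate and retain enough dye, survive the sucrose gradient and transfers, and cross the threshold. As a rough illustration, 50% recovery and 40% detection give exactly our fivefold difference. The blanks reveal background but cannot measure these losses.

We should report 20 billion scattering particles and 4 billion recovered, detectably labelled vesicles per mL, both from once-thawed material. The gap is unsurprising for these methods, neither figure is an absolute vesicle count, and we don't need freezing damage to explain it.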